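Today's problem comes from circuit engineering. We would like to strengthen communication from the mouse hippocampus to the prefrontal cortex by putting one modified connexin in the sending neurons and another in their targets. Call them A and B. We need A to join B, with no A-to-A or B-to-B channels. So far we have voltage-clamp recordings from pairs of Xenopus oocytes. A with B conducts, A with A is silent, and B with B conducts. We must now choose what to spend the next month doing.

Most of you will want to start mutating B. Spend the month finding out whether B couples to itself in mammalian cells. A connexin can give a convincing self-current in oocytes and yet show no detectable self-coupling in mammalian cultures or in animals. Host proteins might explain that, but we don't know. The evidence comes down to a single variant, so B may well leak everywhere. You have to look.

Start with docking. Give one dish of HEK293FT cells a green connexin and another a far-red one, then mix them. When junctions form and are internalized, cells end up with both colours. On the cytometer, discard doublets, divide dual-labelled cells by transfected cells and multiply by a hundred. Do this about six times for each variant against itself, its partner, Cx36 and Cx43, with known incompatible pairs as your floor. Look down the microscope too, since a protein that never reaches the surface also scores low.

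Now ask whether current flows. Use cells with Cx43 and Cx45 knocked out, or native channels will obscure the answer. Patch roughly ten pairs per condition, hold at −45 mV, and take one cell through steps from −160 to +70 mV. At the biggest voltage difference, compare junctional currents with untransfected knockouts. Use rank-sum tests and correct for the number of comparisons.

Here is the decision that matters most. If A couples to B while both self-pairings sit at background, go forward, whatever the oocytes said. Just make sure your error bars exclude a leak your circuit would notice. If B still couples to B, now you redesign.

Finally, compare untreated mice with A–B, A–A and B–B mice. Only A–B should change physiology or behaviour. Connected worm neurons make a handy intermediate test, since worms have no connexins. Remember that indirect readouts can miss weak coupling, so patch neighbouring neurons if that matters, and that docking assays leave coassembly with native Cx36 an open question.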